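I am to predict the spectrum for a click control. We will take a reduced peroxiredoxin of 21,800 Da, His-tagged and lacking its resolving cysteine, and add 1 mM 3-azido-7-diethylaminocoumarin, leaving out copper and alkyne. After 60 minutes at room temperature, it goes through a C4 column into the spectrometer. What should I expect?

My first thought is a single peak, but that assumes that an energetic group can do only the reaction we bought it for. Unusual molecules often give such groups a second outlet, and the original form dwindles as relatives appear. I remember that DNA sequencing chemistry aimed at guanine and adenine also cuts the artificial base aminoallyl-dU, for reasons unknown, adding bands that spoil the count. My unusual component is the very reactive cysteine. If I predict only the parent, we may blame any extras on a dirty preparation.

The products are something I have to know. Millimolar azidocoumarin can modify this thiol within the hour unaided, giving a sulfenamide with loss of N₂, and a species missing sulfur can appear too. I will therefore list 21,800, 22,030.3 (+230.27) and 21,767.9 Da (−32.06), without promising their proportions. I will deconvolute from 21,600 to 22,200 Da, and request vehicle-only and thiol-blocked samples, which should both lack the new peaks.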